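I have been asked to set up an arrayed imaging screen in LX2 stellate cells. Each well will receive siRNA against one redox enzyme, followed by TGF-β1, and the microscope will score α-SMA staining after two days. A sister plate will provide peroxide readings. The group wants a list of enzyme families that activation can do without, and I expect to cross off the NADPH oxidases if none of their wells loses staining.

A row of normal-looking wells can come from two enzymes covering for each other. In LX2, both NOX4 and NOX1 have to be depleted to stop induction, so my one-gene-per-well layout could discard a family that the cells depend on. Expression data would not warn me, since NOX1 can sustain the response without being upregulated. Published outcomes differ between labs, and I need to check our stock directly.

I will add a combined NOX4 and NOX1 well beside the singles and scrambled controls, each with vehicle or 2 ng/mL TGF-β1. Parallel wells will let me confirm that the proteins are depleted.

On the sister plate, I will calculate H₂O₂ per milligram of protein per hour at 24 hours. Resting peroxide is raised in NOX4-edited hTERT-HSC pools. I cannot assume the same for LX2 knockdowns, but normalising each siRNA to its own vehicle would prevent me from seeing it.

If staining drops only in the combined wells, I will score the pair as redundant. The family stays on my candidate list until those wells are read.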